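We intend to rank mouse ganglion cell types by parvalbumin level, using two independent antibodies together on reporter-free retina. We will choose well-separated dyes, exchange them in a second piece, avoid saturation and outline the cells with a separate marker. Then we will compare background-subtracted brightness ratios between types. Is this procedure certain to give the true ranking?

Declaring matching ratios to be proof would overlook a bias shared by both stains. Each stain reports the true ratio T multiplied by its own bias between cell types:

R₁ = T × b₁ and R₂ = T × b₂, so R₁/R₂ = b₁/b₂.

T cancels, so the comparison tests only whether the biases differ. That is worth testing, because parvalbumin stains can disagree about which cells are bright. Proceed, and treat agreement in both dye arrangements as support. If disagreement persists, report intensity for each named stain and seek an antibody-free measurement.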